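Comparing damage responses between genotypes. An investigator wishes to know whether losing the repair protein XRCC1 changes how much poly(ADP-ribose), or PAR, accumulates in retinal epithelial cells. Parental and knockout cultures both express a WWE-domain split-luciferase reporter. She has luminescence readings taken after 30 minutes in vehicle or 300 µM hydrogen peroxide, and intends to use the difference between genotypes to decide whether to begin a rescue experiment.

A genotype comparison is meaningful only where more PAR yields more light. For this class of reporter, that range is narrow, extending from approximately 12.5 to 50 µM peroxide at 30 minutes. Greater concentrations depress the output although polymer remains. At 300 µM, a large biological difference may therefore be hidden, and the existing readings cannot settle the question.

The remedy is to establish the range in each background, particularly as the quoted limit derives from one cell type. Both genotypes are plated at equal density and exposed to twofold dilutions from 200 down to about 3 µM. Each is paired with a control expressing the binding-defective R163A reporter. For every line and concentration, the response is:

Fold change = mean treated luminescence / mean vehicle luminescence.

The genotypes are then compared at a shared concentration below any downturn, with both controls close to 1. A decline common to sensor and control signifies interference and cannot be read as reduced PAR. A rescue experiment is justified if a difference holds within the usable range and the signal falls with PARP inhibition and rises with PARG inhibition.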